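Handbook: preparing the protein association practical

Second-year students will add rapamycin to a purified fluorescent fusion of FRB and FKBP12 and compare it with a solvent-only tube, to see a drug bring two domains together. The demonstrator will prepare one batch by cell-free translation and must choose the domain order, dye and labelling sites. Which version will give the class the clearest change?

1. Put FRB before FKBP12, because a single N-terminal dye responds less in the reverse order.
2. Attach one ATTO520 at the N-terminal tag, ahead of a short flexible spacer. It responds better than tetramethylrhodamine or ATTO590.
3. Leave the linker unlabelled. A second dye can help antibody sensors, but here it lowers the fold change.
4. Have students divide fluorescence with rapamycin by fluorescence with solvent, using equal sensor concentrations in albumin-containing buffer. Most quenching persists after binding, so print "expect about 1.5-fold" on the worksheet.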